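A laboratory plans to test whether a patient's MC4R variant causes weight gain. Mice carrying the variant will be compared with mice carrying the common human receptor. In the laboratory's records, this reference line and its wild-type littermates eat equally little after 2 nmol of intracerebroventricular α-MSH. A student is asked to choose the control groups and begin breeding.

The 2 nmol dose stands out, because it may be some fifty times the amount that would expose a sensitivity difference.

**1. Do the records establish that the reference line is a normal control?**

They do not. A less sensitive receptor can suppress feeding fully when given abundant agonist, even its natural one. If the reference line is already impaired, the variant's effect will be measured against an abnormal baseline and could be misjudged.

**2. What should be done before breeding?**

Give reference mice and littermates vehicle, about 40 pmol and about 200 pmol of α-MSH. These amounts rest on limited evidence, so confirm in a pilot that the lower one is near the smallest that reliably works in littermates. Normalize intake to individual baselines and test the genotype-by-dose interaction.

**3. How does the outcome affect the controls?**

A deficit at only the lower dose means the reference line has reduced sensitivity. Include wild-type littermates and follow body weight in every group, so that the effect of humanization can be distinguished from that of the variant.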